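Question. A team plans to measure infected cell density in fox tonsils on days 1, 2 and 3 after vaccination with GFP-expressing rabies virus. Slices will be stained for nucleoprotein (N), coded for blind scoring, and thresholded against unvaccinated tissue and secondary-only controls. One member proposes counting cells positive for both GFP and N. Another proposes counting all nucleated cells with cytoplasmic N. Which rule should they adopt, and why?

Model answer. The obvious objection to a single marker is nonspecific staining, but the two controls already provide a threshold against that. More important is that one rule adds a condition whose chance of being met may depend on the sampling day. An extra requirement discards true cases as well as false ones, and if it discards more at some times than others, it creates a trend of its own.

The added condition here is visible GFP. It costs little on day 1, when the markers coincide in fox tonsil. On the following two days N builds up and some strongly stained cells lack GFP, probably because the soluble reporter turns over faster than N inclusions. If a fraction f of N-positive cells is not green, the double-positive rule recovers only 1 − f of them, so a rise in f would pass for clearance.

The team should adopt the second rule, defining infection by N regardless of GFP. They should select foci and count cells in the N channel before measuring green fluorescence. Since f has no established value, they should report it for each animal and day, together with double-positive, N-only and GFP-only counts.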